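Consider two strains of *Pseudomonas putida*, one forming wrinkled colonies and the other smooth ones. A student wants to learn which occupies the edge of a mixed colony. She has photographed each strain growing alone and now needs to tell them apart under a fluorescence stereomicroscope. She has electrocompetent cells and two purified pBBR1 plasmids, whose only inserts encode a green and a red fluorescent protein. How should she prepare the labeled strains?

Electroporation is the standard way to introduce purified plasmid, and its possible flaw in morphology work is that a construct may end up altered while still conferring resistance. One laboratory has reported such rearrangement, without giving a frequency, for pBBR1 plasmids carrying the diguanylate cyclase gene rup4959. Losing cyclase activity can leave colonies misleadingly smooth, so those plasmids should be moved by triparental mating.

The student's plasmids share that backbone, but their inserts encode only fluorescent proteins. Neither carries a cyclase, and the difference in colony texture exists before either is introduced. They are ordinary plasmids, and she should electroporate them.

After the pulse, she lets the cells recover in LB at 30°C, plates them on the appropriate antibiotic alongside a control given no DNA, and restreaks a few transformants. She checks that these fluoresce and retain their parent's appearance. She can then mix the strains in equal numbers, spot them on agar, and image the colony edge. Repeating the experiment with the colors exchanged will reveal any effect of the labels themselves.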